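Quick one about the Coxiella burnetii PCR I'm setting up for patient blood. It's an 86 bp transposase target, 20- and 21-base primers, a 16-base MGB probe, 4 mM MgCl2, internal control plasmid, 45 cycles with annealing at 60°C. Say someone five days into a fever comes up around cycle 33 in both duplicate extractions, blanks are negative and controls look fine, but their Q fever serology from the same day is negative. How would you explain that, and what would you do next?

Let's draw two curves against time. Coxiella DNA is detectable in blood early, mainly during the first two weeks of illness, while antibodies usually appear in the second or third week. At day five, we are where the first curve is up and the second has not yet risen. Cycle 33 is a credible signal for a small amount of DNA, particularly with a multicopy transposase target.

Could we be seeing contamination? It would have to enter both extractions while sparing the blanks. Contamination of the original tube could do that, but it is much less likely than early infection in a patient with a compatible illness, and a fresh draw would settle it.

Could the signal be nonspecific? With 45 cycles and 4 mM magnesium we might make primer dimers, but those should not activate a sequence-specific MGB probe. The short probe is normal for that chemistry, since the MGB raises its melting temperature. Cross-talk from the internal control should also appear in negative wells containing the plasmid, and those are clean.

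So we read this as acute Q fever before seroconversion. We tell the clinician now, because treatment should not wait for antibodies. For a non-pregnant adult, that usually means doxycycline 100 mg twice daily for 14 days. We ask about livestock exposure, pregnancy, immunosuppression, valve disease, aneurysms and vascular grafts, since these affect treatment or follow-up. We can confirm with a second target such as com1, ideally on fresh blood taken before antibiotics, remembering that a single-copy assay may miss this load. Then we repeat phase I and II IgM and IgG in two to three weeks, and again at about six if needed, expecting phase II seroconversion as the PCR turns negative. We also notify public health as locally required.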